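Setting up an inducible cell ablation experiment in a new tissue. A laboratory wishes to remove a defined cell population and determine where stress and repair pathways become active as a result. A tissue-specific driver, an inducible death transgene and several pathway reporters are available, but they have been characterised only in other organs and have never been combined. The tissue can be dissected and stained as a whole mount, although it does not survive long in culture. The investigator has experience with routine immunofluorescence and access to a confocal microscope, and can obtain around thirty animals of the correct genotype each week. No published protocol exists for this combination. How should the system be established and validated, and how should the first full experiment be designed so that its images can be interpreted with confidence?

Validate each component separately, then combine them in a time course, inducing in vivo and fixing immediately after dissection.

- Week 1: Map the driver with a fluorescent marker, checking uninduced leak and other organs.
- Week 2: Compare three induction lengths using cleaved caspase staining and cell counts. Choose the mildest giving reproducible loss.
- Week 3: Confirm that each reporter responds to a known stimulus, such as wounding.
- Week 4: Pilot the best reporter at roughly 0, 6, 12, 24 and 48 hours after induction ends. Transcriptional reporters can lag caspase activation and fade in dying cells, so if only survivors respond, try a shorter pulse plus recovery.

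For the full experiment, compare ablated animals with induced siblings lacking the death transgene at two times, plus uninduced controls. Use six per group and repeat over three weeks. Label targets, cleaved caspase and nuclei separately, so surviving targets aren't mistaken for responding neighbours. Keep confocal settings fixed, and score signal blind against distance from the ablation, counting animals as replicates. Include a reporter-negative ablated sample, because dying cells autofluoresce.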